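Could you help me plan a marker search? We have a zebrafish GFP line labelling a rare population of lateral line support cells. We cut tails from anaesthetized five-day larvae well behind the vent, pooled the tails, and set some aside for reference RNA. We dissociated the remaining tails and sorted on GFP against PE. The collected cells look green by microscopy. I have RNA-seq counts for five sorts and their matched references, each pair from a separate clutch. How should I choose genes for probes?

You can use a standard enrichment analysis and choose from the top of the list.

Rankings like this become unreliable when cells are sorted from whole larvae with differentiated digestive organs. A few pancreatic cells can pass both the gate and a visual check, and their abundant enzyme transcripts can outrank the real markers. Your material was cut behind the vent, so the pancreas, liver and gut never entered the tube. You have no need for a digestive enzyme screen or an unusually deep search.

1. Check library quality, and confirm that sorted and reference samples separate in a principal component plot. Remove genes with too few counts to estimate reliably.
2. Compare sorted cells with reference tails in DESeq2 or edgeR, including clutch in the design to account for pairing.
3. Keep enriched genes at a false discovery rate below 0.05, and rank them by shrunken fold change. Favour those that are consistent across clutches and abundant enough to detect with a probe.
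4. Confirm that GFP and known support cell markers are enriched. These are your positive controls. Genes shared with skin may show little enrichment even when your cells express them well.
5. Flag immediate-early and heat-shock genes, because dissociation can induce them. If an attractive candidate only loosely resembles a stress gene, keep it for testing.
6. Make probes for roughly the top fifteen remaining new genes. Ordering more than you need allows for weak or ambiguous staining.
7. Perform in situ hybridization on intact five-day larvae, with GFP immunostaining to distinguish your cells from their neighbours. Keep the genes whose signal matches the reporter.

Your ranking describes specificity within the tail, so look at the head and trunk in those same stained larvae before calling any marker exclusive.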